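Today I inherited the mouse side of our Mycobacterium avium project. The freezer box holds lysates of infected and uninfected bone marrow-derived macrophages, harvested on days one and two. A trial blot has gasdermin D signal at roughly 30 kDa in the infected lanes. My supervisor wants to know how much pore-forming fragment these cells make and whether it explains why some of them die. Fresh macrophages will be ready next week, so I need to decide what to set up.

My main need is a way to tell which fragment I am measuring. In THP-1 cells, mycobacteria can yield two bands at 30–32 kDa, and only the upper matches the pore-forming one. Different antibodies can recognize both, so neither the ladder nor another antibody would settle it. That evidence is narrow and may not carry over to mouse cells, so I have to look for myself.

1. I will make a reference from our own bone marrow macrophages. I can start from the THP-1 recipe of 100 ng/mL LPS for four hours and 20 µM nigericin for 30 minutes, checking that it gives clear cleavage here.

2. It goes on the same 12% Bis-Tris gel as the infected and same-day uninfected lysates, at 20 µg per lane. I need a long run and a brief exposure to distinguish bands 1–2 kDa apart.

3. I will count only the band that travels with the reference, whether upper or lower. This choice matters most, since pooling two equal bands doubles the answer, and a lone unmatched band could be a false positive. If I cannot judge alignment, I will load reference and sample together in one lane.

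4. Fold change will be infected band/actin divided by uninfected band/actin. Where the uninfected signal is at background, I will just report band/actin. Any other band gets its own measurement and the label "unassigned," as I do not know its activity.

5. Before connecting either band with virulence, I will add M. smegmatis, which can produce both in THP-1 cells.

6. Death needs its own experiment. I will measure LDH release with and without gasdermin D knockout or inhibition, confirming similar bacterial uptake. Any inhibitor must still block LPS plus nigericin killing after an equally long incubation.

If the resolved blot shows just one band, level with the reference, ordinary densitometry will measure cleavage.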